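Seeing a small RNA far from the ribosomes in a sucrose gradient, you might declare that it never binds them. But a loosely attached RNA can fall off during cell breakage and spinning, while the ribosome peaks remain beautiful. A procedure can create an absence without disturbing its quality controls.

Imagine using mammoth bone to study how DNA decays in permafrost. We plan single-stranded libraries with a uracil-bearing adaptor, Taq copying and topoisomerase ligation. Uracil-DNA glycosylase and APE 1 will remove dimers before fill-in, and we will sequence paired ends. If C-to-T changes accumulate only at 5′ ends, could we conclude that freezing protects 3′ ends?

That inference requires the evidence to survive processing, and vulnerable features can vanish while sturdy ones remain. Our vulnerable feature is the mammoth's own uracil, which the glycosylase attacks along with the adaptor's. Yield and mapping rate are our beautiful ribosome peaks. We might credit permafrost with an enzyme's work.

Even after copying, this digestion can remove the 3′ signal and, for unknown reasons, spare the 5′ one. The RNA can be fixed in place beforehand, but here we avoid the treatment. Substitute an abasic dSpacer for the adaptor's uracil and leave out both enzymes. Dimers stay suppressed, though less well at very low input, so run a blank and input dilutions. Compare the two ends in those libraries.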